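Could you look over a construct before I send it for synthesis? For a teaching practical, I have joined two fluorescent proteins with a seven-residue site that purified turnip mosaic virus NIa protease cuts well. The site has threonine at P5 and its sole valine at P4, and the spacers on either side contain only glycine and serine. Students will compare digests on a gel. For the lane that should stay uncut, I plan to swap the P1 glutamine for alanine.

The usual glutamine-to-alanine swap can fail when P5 is valine, probably because that valine becomes P4 and the new alanine becomes P1′ for cleavage one residue earlier. The remedy then is alanine at both P2 and P1. Your P5 is threonine, however, and neither the site nor its spacers supplies another valine, so no shifted register fits. Send the construct as designed. Before class, digest it beside the original with active and inactive protease, and check that the control releases neither fluorescent protein.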